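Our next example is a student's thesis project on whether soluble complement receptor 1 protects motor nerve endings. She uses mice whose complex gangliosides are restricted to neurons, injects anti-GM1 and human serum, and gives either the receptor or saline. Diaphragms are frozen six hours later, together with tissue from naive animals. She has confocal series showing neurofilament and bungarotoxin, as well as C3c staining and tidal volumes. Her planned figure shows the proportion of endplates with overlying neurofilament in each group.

The pairing of anti-GM1 with a six-hour harvest is what should catch your attention. That can be long enough to break the terminal cytoskeleton without removing it. The remnants still bind her antibody, so her bars could be level even if the saline mice have heavy C3c deposits and are struggling to breathe.

What she should plot is the percentage of terminals that retain a continuous, well-defined arbor. The pattern is not established across models, so she first confirms it in pilot tissue and writes down her definitions. With the slides coded, she locates no fewer than 100 endplates per animal by bungarotoxin alone. She labels their terminals normal, fragmented or absent, following suspected breaks into neighbouring optical sections. A row of brilliant but separate dots is fragmented, and therefore injured.

Each mouse becomes one point, calculated as normal divided by the sum of the three classes, times 100. She shows the full breakdown beside it. Before trusting the figure, she makes sure that naive muscle scores overwhelmingly normal and that a blinded colleague reaches similar scores.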